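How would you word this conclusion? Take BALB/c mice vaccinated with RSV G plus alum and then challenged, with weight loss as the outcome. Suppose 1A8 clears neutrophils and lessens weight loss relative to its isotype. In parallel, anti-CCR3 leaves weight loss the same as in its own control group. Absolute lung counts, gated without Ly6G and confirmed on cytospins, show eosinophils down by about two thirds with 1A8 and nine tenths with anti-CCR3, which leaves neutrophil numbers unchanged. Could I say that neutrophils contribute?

Yes, those results would support that statement. A 1A8 effect is ambiguous when the antibody also lowers eosinophils, as it does in this model, and their loss could account for the outcome. Your anti-CCR3 group already answers that point. It removes eosinophils more thoroughly than 1A8, keeps the neutrophils, and makes no difference to weight. That reasoning holds however 1A8 brings eosinophil numbers down, and you need no further experiment. Present the two comparisons with their cell counts, and write that the findings support a neutrophil contribution to weight loss.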